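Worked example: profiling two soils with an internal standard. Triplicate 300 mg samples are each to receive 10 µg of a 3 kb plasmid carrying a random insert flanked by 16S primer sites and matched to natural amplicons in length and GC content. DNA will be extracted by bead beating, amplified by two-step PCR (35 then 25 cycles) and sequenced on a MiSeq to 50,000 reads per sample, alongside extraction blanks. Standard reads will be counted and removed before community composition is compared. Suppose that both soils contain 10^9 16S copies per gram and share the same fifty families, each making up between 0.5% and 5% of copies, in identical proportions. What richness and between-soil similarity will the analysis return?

First compare the numbers of templates. A 3 kb plasmid weighs about 2 million daltons, so 10 µg contains roughly 3 × 10^12 copies, whereas 300 mg of soil contains 3 × 10^8 16S copies. The standard outnumbers them about 10,000 to one.

Could competition in PCR favour some families over others? Any such bias would be shared by both soils, and it is minor beside the loss of sequencing depth. With similar recovery and amplification, the standard will take about 99.99% of reads, leaving roughly five of the 50,000 for the soil. Even a family at 5% averages only a quarter of a read. Removing standard reads afterwards cannot restore that depth. Roughly 10 to 100 pg of plasmid would instead give a workable 1 to 10% share.

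As designed, the analysis will return about five families per sample, or a dozen or so per soil after pooling triplicates, instead of fifty. Individual samples will typically share one family or none, so the two identical soils will look very dissimilar, as will their own replicates.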